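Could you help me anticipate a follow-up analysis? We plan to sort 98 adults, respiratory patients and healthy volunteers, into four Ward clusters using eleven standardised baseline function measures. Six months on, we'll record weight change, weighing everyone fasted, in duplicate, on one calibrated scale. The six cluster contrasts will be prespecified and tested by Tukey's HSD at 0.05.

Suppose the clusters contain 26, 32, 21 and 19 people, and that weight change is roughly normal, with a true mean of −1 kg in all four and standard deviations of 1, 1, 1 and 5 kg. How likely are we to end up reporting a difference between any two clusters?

The thing to work through is Tukey's pooled variance, because your smallest cluster is also much the most variable. Modest differences in spread would matter little, but this is a 25-fold variance ratio. The expected pooled variance is (25 + 31 + 20 + 18 × 25)/94, or about 5.6, so the test treats every cluster as having an SD near 2.4 kg.

With a critical value of about 2.62 standard errors, a contrast involving the 19-person cluster becomes significant at roughly 1.8 to 2.0 kg. The test assumes standard errors of about 0.7 kg for those contrasts, whereas the true ones are nearly 1.2 kg. The threshold is therefore only 1.5 to 1.7 true standard errors from zero, and each contrast will cross it roughly 11 to 14% of the time. These three errors mostly occur together, since all depend on the same noisy mean.

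Among the three tight clusters, the thresholds sit about six true standard errors out, so false positives will be negligible, and real differences of 1 kg would usually be missed. Clustering beforehand adds no circularity, because later weight change plays no part in forming the groups.

Your chance of reporting at least one difference is therefore roughly 15%, about three times the nominal rate, and it would almost always involve the 19-person cluster. Prespecify Games–Howell instead, which uses each pair's own variances and should bring the familywise error back to around 5%.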